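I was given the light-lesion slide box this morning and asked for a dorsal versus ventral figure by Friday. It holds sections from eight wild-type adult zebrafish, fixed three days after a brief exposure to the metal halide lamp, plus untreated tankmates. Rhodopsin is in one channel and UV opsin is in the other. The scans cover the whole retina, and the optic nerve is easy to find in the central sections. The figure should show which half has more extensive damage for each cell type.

What will I count as dorsal? Starting from the nerve would be quick, but in these fish it lies ventral of center. A narrow rod lesion just above it would be called dorsal even if most of it occupied the ventral half. Could I correct for the unequal lengths? No, that changes the denominators and leaves the damage in the wrong column.

I therefore need the full arc length, L, traced from the ventral margin, with the boundary at L/2. Each channel gets its own lower border, a, and upper border, b. The UV cone gap should have clean edges. For rods, I'll require at least a 50% drop in rhodopsin against the corresponding location in the tankmates.

My ventral column will be max(0, min(b, L/2) − a), and my dorsal column will be max(0, b − max(a, L/2)), both converted to percentages of L/2 and paired by fish.

I'll draw the nerve, midpoint and borders on a shared axis. Before quoting a ratio, I'll also nudge the midpoint by my retracing error, since a narrow band makes ratios unstable.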